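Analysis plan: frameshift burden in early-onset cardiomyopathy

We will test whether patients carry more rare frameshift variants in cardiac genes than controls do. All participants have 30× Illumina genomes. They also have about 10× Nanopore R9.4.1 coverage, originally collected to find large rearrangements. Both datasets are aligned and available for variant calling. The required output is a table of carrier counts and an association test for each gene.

Paired datasets like these arise when a cohort with adequate short reads receives a light long-read pass for another purpose. That pass yields few reads per site, and they often disagree about the lengths of homopolymers and short tandem repeats. In a joint caller, they blur clear Illumina evidence, even if the model was trained at these depths. Overall error could roughly triple, with indels worst affected, so false and missed frameshifts would corrupt our carrier counts.

We will therefore build the burden test on Illumina-only calls and reserve Nanopore for rearrangements.

Because reports from different groups disagree, the analyst will verify this choice before counting carriers. A truth sample unused in training will be downsampled to our depths and called from each platform separately and from both. SNPs and indels will be scored separately, genome-wide and in homopolymers, tandem repeats and duplications. Joint calls will be substituted only if (1 − joint F1)/(1 − best single-platform F1) is below one for indels.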